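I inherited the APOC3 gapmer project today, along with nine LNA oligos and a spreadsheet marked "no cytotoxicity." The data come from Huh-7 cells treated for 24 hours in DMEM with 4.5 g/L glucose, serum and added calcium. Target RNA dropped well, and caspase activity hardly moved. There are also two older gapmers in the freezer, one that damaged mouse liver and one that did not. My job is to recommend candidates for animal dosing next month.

Could these cells have shown me toxicity at all? One day is too early, since signs tend to emerge around 48 hours. But waiting longer may not be enough. With that much glucose, hepatoma cells can cover a mitochondrial deficit through glycolysis. I need them relying on their mitochondria.

I'll order glucose-free DMEM and add galactose to 10 mM, FBS to 10% and an extra 9 mM CaCl₂ for uptake. All nine candidates and both freezer oligos will get a titration up to 3 µM, duplicated in glucose. I'll try two to five days and keep whichever duration best distinguishes the freezer pair.

After blank subtraction, I'll divide viability and caspase readings by those from undosed cells in the identical medium. If undosed galactose cells struggle or my pair overlaps, I can't use the run. Otherwise, the pair sets my cutoffs, and dose-related injury in galactose counts against a candidate. I'll follow up with propidium iodide and JC-1.

The gapmer evidence is narrow, so I should find more oligos with mouse records to check my calls.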